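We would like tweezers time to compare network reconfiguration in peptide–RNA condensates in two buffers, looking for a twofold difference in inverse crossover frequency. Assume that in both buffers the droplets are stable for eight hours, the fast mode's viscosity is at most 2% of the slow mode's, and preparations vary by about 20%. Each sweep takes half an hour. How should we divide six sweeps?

Ageing would be most people's first concern, but three hours of sweeps fits well inside your stable period.

Using the crossover leaves a component out of the model, which matters if it is large enough to contaminate what remains. In brain spectroscopy, omitted macromolecule signals probably inflate the fitted GABA peak this way. For condensates, once fast viscosity exceeds about a quarter of slow, the crossover follows conformational motion, and the network time needs a two-component Maxwell fit.

Your ratio is far below that in both buffers, so the crossover falls short by only a few percent.

Run three independent preparations per buffer, one sweep each, alternating buffers. Invert each crossing in rad/s and compare the times on a logarithmic scale. With your scatter, a twofold difference should be detectable.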